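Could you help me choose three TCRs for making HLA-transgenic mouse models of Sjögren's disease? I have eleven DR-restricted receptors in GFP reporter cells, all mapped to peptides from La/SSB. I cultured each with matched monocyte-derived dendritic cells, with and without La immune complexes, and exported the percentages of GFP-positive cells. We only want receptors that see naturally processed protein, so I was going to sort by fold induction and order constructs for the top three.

Before ordering, look at the raw values without added La. Dendritic cells make La and may already display its peptides. A receptor recognizing those peptides could be bright in both wells and land at the bottom of your ranking, despite being just what you want.

Repeat the assay with anti-HLA-DR or its isotype, each at 10 µg/mL, on unloaded as well as loaded cells. Include the same donor's monocytes or PBMCs, which present less efficiently but may have lower baselines. For every receptor and presenter, calculate two differences in percent GFP-positive cells:

- Subtract unloaded from loaded to measure the response to added La.
- Subtract blocked unloaded from isotype-treated unloaded to measure existing HLA-dependent recognition.

Set cutoffs from replicate scatter and an irrelevant TCR, and check reporters alone for tonic activity. Retain receptors with high, blockable baselines and assess their loading response on the quieter cells.

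How often this happens is unknown, and alloreactivity or cross-reactivity can mimic it. Before committing such a receptor to mice, test donors sharing only its restricting allele and knock down La in the presenters.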